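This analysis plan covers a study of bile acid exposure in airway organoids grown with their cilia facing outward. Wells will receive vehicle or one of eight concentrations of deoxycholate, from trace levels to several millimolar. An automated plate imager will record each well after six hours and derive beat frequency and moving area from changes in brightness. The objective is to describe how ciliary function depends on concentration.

Millimolar deoxycholate can dissolve membranes, so some wells may contain dead organoids. Any flicker there feeds both imaging outputs, and moving area therefore cannot validate frequency.

Each imaged well will undergo lactate dehydrogenase and resazurin assays. Viability will equal 100 × (sample − blank)/(vehicle − blank), using controls from the same donor and run. Wells below 50% with high enzyme release will be reported as cytotoxic and withheld from both models. Because this rule is unvalidated, we will check it against pilot histology and repeat the fits at 30% and 70%.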